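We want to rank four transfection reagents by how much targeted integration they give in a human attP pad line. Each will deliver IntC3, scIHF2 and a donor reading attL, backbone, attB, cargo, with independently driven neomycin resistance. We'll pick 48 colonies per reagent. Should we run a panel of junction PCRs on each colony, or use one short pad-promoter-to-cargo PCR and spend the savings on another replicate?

**Best answer:** The single PCR would use one product as a measure of all integration, although your donor can open at either of two sites. Counting one branch of a reaction underestimates the total, and if that branch is rare, replication just gives you more counts near zero.

Your short amplicon needs the cargo to land next to the pad promoter. Entry through attL puts the backbone there instead, so those colonies would be scored as untargeted. All four reagents could look useless, or be ranked on a few stray events.

Take the panel. When both sites are available, IntC3 preferentially recombines attP with attL, despite attB being the natural partner, and the plasmid goes in whole. This is an empirical preference with no known cause, and it is not established well enough to exclude other routes.

Open your donor map at attL and read around it: pad promoter, attP, backbone, unused attB, cargo, attL, pad reporter. Make promoter-to-backbone and cargo-end-to-reporter your main reactions. Add promoter-to-cargo and backbone-to-reporter for whole-plasmid entry at attB. A backbone-free insert should give promoter-to-cargo together with cargo-end-to-reporter. Subclone examples of each pattern and sequence both junctions, then rank the reagents on targeted colonies summed over all routes.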